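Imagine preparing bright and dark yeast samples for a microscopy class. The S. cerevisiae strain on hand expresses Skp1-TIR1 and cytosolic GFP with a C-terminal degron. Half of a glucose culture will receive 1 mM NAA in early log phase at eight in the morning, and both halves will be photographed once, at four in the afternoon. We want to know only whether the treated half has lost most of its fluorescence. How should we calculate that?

A hasty judgement would reject this strain as too slow and call for a rebuild with plain TIR1. The fusion is indeed slower, needing about three hours for near-complete depletion of cytosolic GFP, against two. That matters when measurements come early or the rate is the result. Here the only reading comes after eight hours, well beyond either time.

Each cell's brightness is its GFP signal plus background. Let B be the mean brightness of cells without GFP, photographed at the same settings. The untreated half then reads C = G + B, where G is its GFP signal. The treated half reads T = fG + B, where f is the fraction remaining. Subtracting the background and dividing gives

f = (T − B)/(C − B).

Receptor speed affects how soon f becomes small, but it has no separate place in this ratio. The starting loss of about 30% seen with plain TIR1 needs no correction either, since the fusion preserves this reporter.

Keep the strain, photograph both halves at four, and answer yes if f is well below one half.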